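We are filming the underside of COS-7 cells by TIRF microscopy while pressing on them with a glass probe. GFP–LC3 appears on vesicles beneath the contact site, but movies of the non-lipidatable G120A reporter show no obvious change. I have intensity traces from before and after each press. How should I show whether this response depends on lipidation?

Film each reporter in ATG5-knockout cells as well as their parent, after confirming that the knockout makes no LC3-II with chloroquine. Your present cells contain unlabeled, lipidated LC3 that may beat G120A to the vesicles, so a flat trace is ambiguous. Subtract a matching mock-pressed trace for every line and reporter, and use a vesicle marker to exclude aggregates. Arrival of both reporters in knockouts means lipidation is dispensable. Arrival of neither supports dependence if the vesicles are still there. Masking is unproven for mechanical stimuli, and these movies will test it.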